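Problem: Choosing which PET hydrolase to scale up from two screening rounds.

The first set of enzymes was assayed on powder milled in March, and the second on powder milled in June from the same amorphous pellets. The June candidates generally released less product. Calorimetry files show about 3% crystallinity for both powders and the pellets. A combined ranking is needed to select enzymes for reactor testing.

Check the substrates before ranking. Milling can make mobile amorphous PET rigid and less digestible at unchanged crystallinity, penalizing good enzymes. Reopen the calibrated first-heating traces and measure each glass-transition step height in W/g. Divide by the heating rate in K/s to get ΔCp. The mobile fraction is ΔCp/(0.405 J/(g·K)), and the rigid fraction is one minus the mobile and crystalline fractions. If either powder differs from the pellets beyond uncertainty, retest the leading candidates together on one cold-milled batch. Do not rescale yields by mobile fraction, which does not cap conversion.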